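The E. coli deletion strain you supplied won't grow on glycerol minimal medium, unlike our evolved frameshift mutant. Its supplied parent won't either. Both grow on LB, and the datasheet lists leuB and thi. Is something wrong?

The strains are most likely fine. The leuB and thi markers mean that both need leucine and thiamine, which LB supplies and minimal medium lacks.

Add filter-sterilized L-leucine at 50 µg/mL and thiamine at 1 to 5 µg/mL after autoclaving. Inoculate washed cells, include a supplemented glucose control, and allow 48 hours at 37°C. Supplement your evolved mutant identically, and compare each mutant with its own parent.

If only the deletion strain then fails on glycerol, that points to a real effect of the deletion, which your frameshift may not share. If the parent still fails on both carbon sources, check the full genotype for other requirements. If it fails only on glycerol, its background is probably unsuitable, so move the deletion into your own ancestor.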